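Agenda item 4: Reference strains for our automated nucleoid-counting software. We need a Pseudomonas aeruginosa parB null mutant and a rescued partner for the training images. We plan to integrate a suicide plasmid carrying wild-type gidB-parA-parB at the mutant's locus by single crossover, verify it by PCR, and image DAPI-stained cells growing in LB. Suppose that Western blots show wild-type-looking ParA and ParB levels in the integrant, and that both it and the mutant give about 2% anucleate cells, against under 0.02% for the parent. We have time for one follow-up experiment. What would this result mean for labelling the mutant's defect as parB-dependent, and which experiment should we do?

Start with what a rescue is supposed to show. If missing ParB is the only thing wrong, putting it back should bring anucleate cells down towards the parental level. Here they stay at least a hundredfold higher. Faint DAPI staining or counting noise could hardly produce that gap while sparing the parent, and growth in LB is common to all three strains.

Too much or too little Par protein can disturb segregation, but the blots make a large dosage error unlikely. They cannot show that the protein works, however. A point mutation in the cloned gene could leave a normal band, and PCR confirms only the arrangement of the DNA.

Now think about what a single crossover leaves behind. The mutant allele is still there, along with duplicated genes and a whole vector, close to the replication origin and the parS sites where ParB acts. That arrangement might disturb segregation itself or preserve an effect on neighbouring genes. The mutant could also carry a second mutation, which the integrant would inherit. About 2% anucleate cells is very plausible for losing ParB, but this integrant cannot separate these explanations.

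Adding parB elsewhere would leave the damaged locus in place and reopen the dosage question. Sequencing the genome would list suspects without testing them. Restoring the original locus removes the lesion, duplication and vector together while keeping the mutant's background. Recovery would tie the defect to the parB lesion and supply your training partner, whereas persistence would point to another mutation.

Treat parB dependence as likely but unproven, and do not label the integrant as rescued. Use your one experiment to replace the mutant allele with sequence-verified wild-type parB by markerless double crossover, then count anucleate cells alongside the mutant and parent. Apply the parB-dependent label only if the repaired strain returns to roughly the parental frequency.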